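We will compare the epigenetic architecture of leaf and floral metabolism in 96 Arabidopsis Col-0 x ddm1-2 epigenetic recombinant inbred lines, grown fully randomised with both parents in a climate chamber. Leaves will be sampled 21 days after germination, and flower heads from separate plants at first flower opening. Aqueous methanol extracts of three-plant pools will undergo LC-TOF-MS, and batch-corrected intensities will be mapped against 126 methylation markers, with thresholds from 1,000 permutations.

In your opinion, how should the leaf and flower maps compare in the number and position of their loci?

Consider what each tissue is doing when you cut it. A 21-day leaf is photosynthesising and expanding, while a flower head is importing carbon and building pollen and petals, with its own flavonols, phenolamides and abundant glucosinolates. Both inherit essentially the same methylation variants, but a variant matters only where the affected pathway can operate.

I did wonder whether flowering-time differences could masquerade as metabolite loci. Your flowers reach the same stage whatever their calendar age, having experienced the same chamber conditions each day. Your leaves share an age, although some plants will be nearer bolting. To dominate the maps, that spread would need to put many lines into distinctly different physiological states, whereas most should flower within roughly a few days of each other. It could explain an occasional locus, which you can check with flowering time as a covariate. Harvest at a fixed hour and freeze immediately to preserve that state.

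I would expect modest numbers of loci in both tissues, of the same order, with most metabolites giving none in 96 lines. Richer floral chemistry may give flowers a slight edge. The associations should be largely tissue-specific, with a few shared regions that often affect different compounds. With intervals this broad, overlap need not mean a shared causal epiallele.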